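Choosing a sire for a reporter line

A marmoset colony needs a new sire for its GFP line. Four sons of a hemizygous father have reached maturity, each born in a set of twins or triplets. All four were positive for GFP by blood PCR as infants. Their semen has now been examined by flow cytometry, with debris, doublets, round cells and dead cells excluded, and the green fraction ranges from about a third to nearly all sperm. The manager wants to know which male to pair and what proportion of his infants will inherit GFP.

First establish which males are carriers. Marmoset littermates exchange blood stem cells before birth, so a sibling's transgene can appear in blood and untreated skin. Even carefully gated sperm can be roughly a third positive without detectable transgene DNA. Evidence for this sperm effect is thin and supplies no cutoff, so test every candidate.

1. Culture skin fibroblasts, freeze and thaw them, and reculture for at least five days to deplete blood-derived cells.
2. Confirm that identically treated cultures from females with male littermates lack the Y-linked gene SRY.
3. Run transgene PCR on fibroblasts and sperm, including a host-gene control and known positive and negative samples.
4. Choose a male positive in both. Expect no transmission from one negative in both, however green his sperm. Retest weak or discordant results with purified sperm.

A confirmed carrier with n inherited, unlinked, hemizygous insertions should pass at least one to a fraction 1 − 0.5^n of his offspring, or half for one insertion. The fluorescent percentage plays no part in this calculation or in ranking sires.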